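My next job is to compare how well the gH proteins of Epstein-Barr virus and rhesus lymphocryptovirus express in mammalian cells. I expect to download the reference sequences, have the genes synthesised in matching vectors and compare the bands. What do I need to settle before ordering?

Matching vectors won't help if I start from an unsuitable sequence. The rhesus gH in RefSeq NC_006146.1 differs near residue 614 from that in PX501811, an infectious clone of the same strain, and is reported to express far worse. I could mistake that for a species difference. The frame is preserved, and checking my insert against my own design would reveal nothing. So I'll translate the design, read it against PX501811 residue by residue around 614, and order the PX501811 version first.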